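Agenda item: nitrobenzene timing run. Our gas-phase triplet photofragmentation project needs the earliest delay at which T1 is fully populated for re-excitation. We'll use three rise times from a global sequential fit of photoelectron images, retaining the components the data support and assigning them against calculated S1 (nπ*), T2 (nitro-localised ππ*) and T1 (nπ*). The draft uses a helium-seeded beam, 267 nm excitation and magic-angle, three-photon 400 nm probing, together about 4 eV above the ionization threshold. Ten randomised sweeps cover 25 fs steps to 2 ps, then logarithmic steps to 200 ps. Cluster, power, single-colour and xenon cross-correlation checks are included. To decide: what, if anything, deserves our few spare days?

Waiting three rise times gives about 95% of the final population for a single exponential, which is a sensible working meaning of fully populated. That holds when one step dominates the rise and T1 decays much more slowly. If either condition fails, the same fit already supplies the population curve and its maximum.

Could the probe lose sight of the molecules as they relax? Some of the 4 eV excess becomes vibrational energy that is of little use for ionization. The threshold also depends on the state, because removing the excited electron usually leaves the original hole in place. S1 and T1 share a lone-pair hole, but T2 has a nitro π hole and leads to a different excited cation. If that gap exceeds the probe's 9.3 eV at T2's geometry, population could wait there unseen. A missing component could then mean either a brief intermediate or an invisible one, and more sweeps would not distinguish them.

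Which applies here is beyond what the plan can tell me. Limited experimental evidence suggests that multiphoton probing of a nitroaromatic can miss a step of several picoseconds that non-ionizing methods detect, though an unreachable cation state remains an unproven cause. Such a step would put our re-excitation much too early.

Give the spare days to magic-angle transient absorption in an alkane with the same 267 nm pump, looking over the first few tens of picoseconds for one band decaying as another grows. Repeat in a second solvent to help distinguish transfer from cooling. If a slower step appears, treat the photoelectron delay as a lower bound pending gas-phase confirmation, since solution lifetimes need not carry over.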